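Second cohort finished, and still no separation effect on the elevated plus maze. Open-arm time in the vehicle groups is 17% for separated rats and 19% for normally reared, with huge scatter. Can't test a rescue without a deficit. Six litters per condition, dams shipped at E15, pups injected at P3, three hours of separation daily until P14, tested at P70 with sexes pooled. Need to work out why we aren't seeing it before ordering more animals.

Most likely the effect is too small to detect with six litters, since maternal separation gives inconsistent plus maze results. Your controls may also be stressed by shipping at E15 and injection at P3. Pooling sexes could hide an effect, and bright lighting could suppress open-arm exploration in both groups.

Before ordering, reanalyze both cohorts with sex, its interaction with separation, and cohort, treating litter as a random effect. A wide confidence interval means the result is inconclusive. Check test order and lighting too, aiming for about 10 to 30 lux.

Then pilot with dams bred in house, splitting injected and uninjected pups within each litter to see whether injection masks the effect. If uninjected animals still show nothing, try limited bedding or another readout, such as novelty-suppressed feeding, before attempting rescue.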